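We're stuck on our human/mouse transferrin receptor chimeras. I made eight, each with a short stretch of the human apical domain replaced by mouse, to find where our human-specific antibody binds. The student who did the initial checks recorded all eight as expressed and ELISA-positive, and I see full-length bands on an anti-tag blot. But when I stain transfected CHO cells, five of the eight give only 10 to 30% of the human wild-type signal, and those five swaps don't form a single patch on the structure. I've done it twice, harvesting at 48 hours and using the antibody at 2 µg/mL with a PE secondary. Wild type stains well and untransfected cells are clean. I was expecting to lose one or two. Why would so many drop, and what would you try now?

My best bet is that several of the five fold or traffic poorly, so less receptor reaches the surface. Apical domain swaps can disrupt packing, and neither a full-length band nor a positive ELISA establishes normal folding or surface expression. Check the student's raw data, including whether the ELISA used lysates, and your antibody or anti-tag. Even conformational antibodies can bind a mutant well in lysate but poorly in cells, possibly because solubilization and capture change what they see.

Next, co-stain live cells on ice with your antibody and a noncompeting anti-human TfR antibody that binds outside the apical domain. Anti-tag also works if the tag is C-terminal, since TfR's N-terminus is cytoplasmic. Include wild type and untransfected cells, and compare binding at matched surface expression.

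If both signals fall together, expression explains the drop. Strong tag staining after permeabilization would suggest retention, while few tag-positive cells would point to poor transfection and a need for fresh DNA preps. For retained chimeras, try 30 to 32°C from the morning after transfection.

If surface levels are normal but binding falls, the swap either removes contacts or distorts the epitope. Titrate from about 0.01 to 30 µg/mL, since ELISA avidity can hide affinity losses. Check folding of all eight on cells, whatever their ELISA result, with noncompeting conformational antibodies, including an apical one if available. Chimeras that lose these too may be misfolded, so leave them out of the epitope map.

Split the remaining candidates into single substitutions of exposed residues. If they stay ambiguous, put the human segments into mouse TfR, because gaining binding is much stronger evidence than losing it.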